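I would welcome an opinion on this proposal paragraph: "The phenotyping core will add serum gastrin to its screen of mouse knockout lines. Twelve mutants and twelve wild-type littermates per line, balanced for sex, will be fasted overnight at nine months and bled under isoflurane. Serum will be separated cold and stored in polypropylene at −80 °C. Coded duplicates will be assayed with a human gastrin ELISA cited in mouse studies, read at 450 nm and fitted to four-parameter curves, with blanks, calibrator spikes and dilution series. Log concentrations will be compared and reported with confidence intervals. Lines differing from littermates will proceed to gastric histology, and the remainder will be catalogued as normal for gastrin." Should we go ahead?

Littermates, balanced sexes and a common fast deal with the main biological sources of variation. Isoflurane is applied to both groups, and cold separation with frozen storage should preserve the peptide adequately. None of these gives me much concern.

The weaker link is what a human assay recognizes in mouse serum. Mouse and human gastrin share their amidated C-terminal end but differ further along the peptide. An antibody needing the human sequence may bind mouse gastrin poorly, while one against the conserved end may also detect cholecystokinin. Overnight fasting lowers gastrin, so even modest serum background could account for much of the reading. The kit may work well, but its use in other mouse studies does not establish that.

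Your controls only partly address this. Calibrator spikes show that human gastrin can be recovered from mouse serum. Dilution series reveal many matrix effects, but a cross-reacting substance can also dilute in parallel. You could therefore obtain precise, plausible values that barely respond to mouse gastrin. Histology would provide some check on positive findings, whereas missed lines would be catalogued as normal without further examination.

I would go ahead after one precaution, a biological validation of the kit using your fasting and bleeding protocol. Compare ordinary wild-type serum with serum from gastrin-null mice and from wild types given omeprazole to raise their own gastrin. The null samples should read near blank, untreated wild types should sit clearly above them within the quantifiable range, and treated animals should show a marked rise. Make passing that test a condition of adopting this or any replacement kit. I cannot tell whether this ELISA will fail, but I am confident that the present controls could miss a failure.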